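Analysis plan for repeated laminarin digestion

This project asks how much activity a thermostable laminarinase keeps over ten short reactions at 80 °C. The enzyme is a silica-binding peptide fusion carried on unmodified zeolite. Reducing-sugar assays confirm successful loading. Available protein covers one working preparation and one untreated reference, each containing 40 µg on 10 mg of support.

The working preparation will be crosslinked in 10% glutaraldehyde, made from 80 µL of 25% stock and 120 µL of pH 6 phosphate. It will rotate for 1.5 hours at 4 °C before three washes.

This strength is deliberate. Lowering it to 0.5% to spare the enzyme could roughly halve the activity that stays firmly attached. The tag binds reversibly and zeolite supplies no amines, so retention relies on a protein mesh that probably forms slowly in the cold.

Before cycling, samples of both preparations will be eluted with 1 M betaine at pH 6 and room temperature, in three rounds of five minutes. Buffer alone cannot distinguish them. We will proceed if the reference releases enzyme and the working preparation remains active without doing so. Release from the latter will prompt further crosslinking. Starting activity found in neither particles nor eluates will be treated as possible inactivation or restricted access.

Each cycle's activity will be reported relative to the first, for both preparations. Evidence for this dose is limited and clumping may impede laminarin, so absolute rates will also be compared.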